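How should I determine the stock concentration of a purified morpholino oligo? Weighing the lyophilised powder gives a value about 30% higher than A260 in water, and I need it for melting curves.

Use UV absorbance in 0.1 M HCl rather than the weight. Lyophilised powder carries water and salts, so weighing overestimates the amount, while base stacking in water lowers the absorbance and can underestimate it. Together these can easily explain 30%.

Warm the stock to 65 °C for five to ten minutes, vortex and cool, since morpholinos can aggregate. Dilute an aliquot into 0.1 M HCl, which protonates and unstacks the bases, aiming for an absorbance of 0.2 to 0.8. For a 25-mer at about 1 mM, 2.5 µL per mL is suitable, though an intermediate dilution pipettes more accurately. Read promptly at 265 nm in quartz against the same acid, in triplicate, then discard those samples because acid degrades the backbone.

Divide the absorbance by the path length and extinction coefficient, then multiply by the dilution factor. Use the supplier's coefficient for acid at 265 nm, or sum the monomer values for those conditions, including any label. A nearest-neighbour DNA coefficient does not apply here.

Alternatively, read A260 at 85 to 90 °C in a stoppered cuvette and use summed neutral monomer coefficients, which is better for acid-sensitive conjugates.

Measure the complementary strand by UV too, and check 1:1 stoichiometry with a mixing curve if you plan to extract thermodynamic parameters. For Tm alone, a 10% concentration error usually shifts it by well under a degree.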